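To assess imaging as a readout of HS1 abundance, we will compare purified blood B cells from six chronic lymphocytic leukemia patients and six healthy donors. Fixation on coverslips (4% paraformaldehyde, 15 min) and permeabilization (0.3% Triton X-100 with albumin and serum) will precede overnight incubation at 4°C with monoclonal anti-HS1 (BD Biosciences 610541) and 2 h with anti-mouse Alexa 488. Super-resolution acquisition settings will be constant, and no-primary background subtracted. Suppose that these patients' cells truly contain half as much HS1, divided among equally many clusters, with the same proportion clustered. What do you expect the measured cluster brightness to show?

With the same number of clusters and the same clustered fraction, each patient cluster contains half as much HS1. The issue is whether staining preserves that ratio.

Cortactin is related to HS1 and can be expressed in leukemic B cells, and a no-primary control would not reveal cross-reaction. To raise the ratio from 0.5 to 0.75, however, it would have to add signal at patient clusters equal to a quarter of the healthy HS1 signal. Even if cortactin were as abundant as the remaining HS1 and fully colocalised, that would require labelling about half as efficient as for the intended target. A monoclonal would need a well-conserved epitope to do this. Family resemblance alone makes that possible but not likely, and a blot against recombinant cortactin would check it.

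Antibody exhaustion or crowding could also compress the difference. Roughly 10⁵ cells carrying 10⁵ copies each present 10¹⁰ targets, against about 10¹² antibodies in 100 µl at a few µg/ml. Antibody should therefore be in excess, and saturating the epitopes favours proportionality. Spread over a thousand or more clusters, those copies give roughly tens to a hundred molecules each, while a 100–150 nm region can accommodate on the order of a hundred antibody complexes or more. Crowding might trim the densest clusters but should not erase a twofold difference.

Background-subtracted, integrated cluster brightness in the patients should therefore be about half that in healthy donors. Any modest compression, including loss of the dimmest clusters below the detection threshold, would put the ratio slightly above 0.5.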